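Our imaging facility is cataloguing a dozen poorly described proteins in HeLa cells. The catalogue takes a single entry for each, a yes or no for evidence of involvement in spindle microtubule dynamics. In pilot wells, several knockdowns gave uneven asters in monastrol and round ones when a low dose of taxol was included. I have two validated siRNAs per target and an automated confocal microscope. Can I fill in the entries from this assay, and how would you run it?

Yes, you can. This assay becomes misleading when it is used to decide whether a protein promotes or restrains growth, because depleting either type may give asymmetry that taxol rescues. Your catalogue records only involvement, and both types would correctly receive a yes. The ordinary screen therefore answers your question.

1. Transfect each siRNA separately, with a non-targeting control on every plate. Use the conditions under which you validated the knockdowns.

2. Give every condition a pair of wells. Treat one with 70 µM monastrol and the other with 70 µM monastrol plus 2 nM taxol, both for three hours and with matched solvent.

3. Fix the cells and stain tubulin, centrosomes and DNA. Collect z-stacks with identical settings so that each aster is captured whole.

4. Define an asymmetric aster before looking at the sample identities, and apply that rule to coded images. For each well, divide the number of asymmetric monoasters by the total number scored.

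5. Repeat with independent transfections, treating each transfection as a replicate. Compare each knockdown with the non-targeting control, and then ask whether taxol shrinks that difference.

6. Enter yes when both siRNAs increase asymmetry and taxol brings it back towards the control level. Agreement between the siRNAs makes an off-target effect less likely, so revisit any target for which they disagree.

7. Enter no for the remainder, explaining in the key that this means no evidence was found in this assay.

Experience with this readout is mixed across laboratories, and the origin of the asymmetry is not well understood. Check on your first plates that the control baseline is steady and that the pilot hits and their rescue reproduce. Once they do, you can complete the catalogue directly from the scores, without purifying proteins or adding regrowth experiments.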